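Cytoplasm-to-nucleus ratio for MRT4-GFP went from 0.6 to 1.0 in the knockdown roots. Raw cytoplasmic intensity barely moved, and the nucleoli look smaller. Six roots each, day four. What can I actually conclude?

You can conclude that nuclear MRT4-GFP signal has fallen, but you haven't shown cytoplasmic accumulation. With the cytoplasm unchanged, a ratio moving from 0.6 to 1.0 implies a nuclear drop of about 40%, which accounts for the whole effect. Confirm that directly from background-subtracted values at identical settings, treating each root as one replicate.

Given the smaller nucleoli, my first guess is reduced ribosome production, either from the knockdown itself or because growth has slowed by day four. A smaller nucleolus lowers mean nuclear intensity even if MRT4 recycles normally. A recycling defect remains possible, because protein spread through the larger cytoplasmic volume may barely register, or may be degraded. Your starting ratio is also high for a mainly nucleolar protein, so background, excess fusion or free GFP could be hiding a rise.

Use your existing images first. Measure nucleolar area and the nucleolar, nucleoplasmic and cytoplasmic intensities separately, matching cell type and zone and excluding vacuoles. Smaller but equally bright nucleoli suggest a size effect, while dimmer ones suggest depletion too. An anti-GFP western on root tips will then show whether the fusion is less abundant or cleaved.

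Next, image about ten roots per group before growth slows, say at 12, 24 and 48 hours if the knockdown is inducible. Include GFP-free roots for background and roots slowed another way, such as with a TOR inhibitor. An early absolute cytoplasmic rise specific to the knockdown would support failed recycling, whereas the same pattern in both would favour a general growth response. If imaging stays ambiguous, test whether more MRT4 sediments at 60S in cytoplasmic extracts, checking for nuclear leakage.

For now, I'd write: "At day four, the cytoplasm-to-nucleus ratio of MRT4-GFP rose from 0.6 to 1.0 (six roots per group), reflecting lower nuclear signal with little cytoplasmic change, and nucleoli appeared smaller."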